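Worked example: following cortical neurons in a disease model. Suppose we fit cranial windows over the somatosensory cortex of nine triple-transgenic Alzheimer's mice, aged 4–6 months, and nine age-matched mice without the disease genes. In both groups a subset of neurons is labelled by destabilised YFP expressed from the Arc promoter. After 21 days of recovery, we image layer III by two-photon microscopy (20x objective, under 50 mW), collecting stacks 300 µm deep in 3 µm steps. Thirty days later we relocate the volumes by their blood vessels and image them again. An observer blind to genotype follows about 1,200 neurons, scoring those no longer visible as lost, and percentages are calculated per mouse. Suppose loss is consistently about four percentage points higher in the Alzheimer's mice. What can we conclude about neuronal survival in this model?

Let's imagine that we report extra neuronal death and it later proves wrong. The vessels matched, the observer was blind, the controls had the same surgery, and the difference held across mice. Which step could still have failed? All those safeguards leave untouched the moment when we turn "no longer visible" into "dead".

So we ask what makes a neuron visible. Arc is an immediate early gene, switched on by recent activity, and destabilised YFP is cleared within hours. Each session therefore shows us the cells that were sufficiently active shortly beforehand. Thirty days later, a healthy neuron can be exactly where we left it and be dark, while previously dark neighbours have lit up.

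Could that be large enough to matter? We need only about four more labelled cells per hundred to fall below threshold in the Alzheimer's mice. Turnover in an Arc-labelled population over a month is likely to be tens of percent, as a rough estimate, whereas death of healthy adult cortical neurons over that time is very rare. Our control group cannot subtract this away, because amyloid and tau can themselves alter activity and Arc induction. A reproducible genotype difference could easily arise with no deaths at all.

We can look for this in the existing stacks, where newly visible cells and substantial "loss" in controls would reveal switching. A third session might also show lost cells returning, although a cell that stays dark still need not be dead.

We can conclude only that initially Arc-positive neurons are less often detectable a month later in the Alzheimer's mice. Altered reporter expression is the likelier explanation, and survival remains unmeasured. To measure it, we should add a stable, activity-independent marker, such as a constitutively expressed nuclear red protein, and score disappearance of those nuclei relative to their surviving neighbours.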